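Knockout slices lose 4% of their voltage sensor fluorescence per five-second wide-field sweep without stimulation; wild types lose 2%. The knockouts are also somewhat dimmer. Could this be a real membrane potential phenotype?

It could be, but photobleaching is much more likely. A steady loss during every unstimulated sweep is typical of bleaching, whereas a different resting potential would mainly give a constant offset. Dimness is also weak evidence, since expression and slice thickness can easily outweigh the effect of a few millivolts.

The twofold difference most likely comes from imaging conditions or background. If you turned up the light for the dimmer knockouts, they will bleach faster. If the light was identical, autofluorescence makes up more of their signal and may fade at a different rate. Match the intensity, focal depth and previous exposure, including time spent finding the field, and subtract the time course from sensor-free slices of each genotype. After that, consider slice health or pH, particularly with a pH-sensitive sensor such as ArcLight, and compare slices at the same time after cutting.

The quickest test is to repeat the sweep with the shutter closed except for brief exposures at the start and end, then again with continuous light at half intensity. Bleaching should nearly disappear in the first case and roughly halve in the second. A loss that continues in darkness points to focus drift or a change in the tissue. Recovery between sweeps doesn't establish voltage, because some sensors photoswitch reversibly.

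In your existing data, plot percentage loss against starting brightness for sweeps with matched settings. If both genotypes fall on one curve, brightness probably explains the difference. Check that it holds across animals too, treating each mouse as one replicate.

To settle the voltage question, patch cells from interleaved littermates, blind to genotype, and measure resting potential just after break-in. Image a few simultaneously, since a flat electrical trace during falling fluorescence shows that the decline isn't voltage in those cells. If the rates still differ, fit and remove the baseline for each slice separately before comparing evoked responses.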